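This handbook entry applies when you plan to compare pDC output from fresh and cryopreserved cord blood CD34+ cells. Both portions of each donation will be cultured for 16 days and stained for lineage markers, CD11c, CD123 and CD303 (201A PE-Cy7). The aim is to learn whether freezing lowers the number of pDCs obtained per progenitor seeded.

1. Split one harvest into unblocked, routinely blocked, human IgG, TruStain FcX, and IgG plus TruStain tubes. Underblocked CD123-intermediate cells stain largely nonspecifically for CD303, inflating yields.
2. For the combination, incubate 2.5 µL of each in 50 µL total for 15 minutes at room temperature, and stain without washing. This nearly abolishes the false signal.
3. Examine each CD123 population separately, since CD123-high cells should retain CD303.
4. Apply the block that selectively removes intermediate staining to both arms, so counts are comparable. Score cells that lose staining as CD303-negative.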